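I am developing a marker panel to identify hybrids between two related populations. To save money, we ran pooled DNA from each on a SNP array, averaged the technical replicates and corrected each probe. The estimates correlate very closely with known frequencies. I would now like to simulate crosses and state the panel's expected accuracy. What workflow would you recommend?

Allow for the pools making your populations look too different. Noise, and probably overlooked rare alleles, can raise Fst even when correlation is excellent. Holdout pools are affected too.

Most importantly, type a set of samples both singly and pooled, preferably outside your calibration set. Against a common comparison population, measure how far pooling raises genome-wide and panel Fst.

Change pooled zeros to ε and ones to 1 − ε, using 0.025 until the true frequencies of missed alleles suggest something better. In both populations, replace each frequency f with the first Beta(kf, k(1 − f)) draw that lands nearer the other population's value. Set k to 200 initially, and decrease it until the simulated parents' panel Fst falls by at least the measured rise.

Now simulate and classify your crosses. Repeat with populations unused in SNP selection to address that separate source of optimism.

Describe the accuracy as conservative and the frequencies as deliberately shifted. Support for this procedure is limited to simulated hybrids, so test real ones where available.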